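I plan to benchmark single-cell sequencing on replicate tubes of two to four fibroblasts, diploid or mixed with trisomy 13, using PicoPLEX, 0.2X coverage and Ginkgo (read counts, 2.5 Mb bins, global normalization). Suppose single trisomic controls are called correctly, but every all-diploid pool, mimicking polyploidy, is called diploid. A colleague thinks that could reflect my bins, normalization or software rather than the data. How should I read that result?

Copy number from read counts is a relative measurement. You amplify whatever DNA is in the tube, sequence a sample of it, and ask what fraction of the reads falls in each bin. A trisomy is visible because one chromosome's share rises by about half relative to the others. With two, three or four diploid cells, every chromosome is multiplied equally and every share stays the same. Total read count doesn't recover the starting amount, because it is set mainly by amplification, library pooling and sequencer loading.

Could different analysis settings change the call? They could only if the counts held some pattern that distinguished a pool from one cell. Changing bin size trades resolution against noise, but a flat profile stays flat. Another normalization rescales that profile without supplying an absolute reference. Ginkgo, like similar programs, infers ploidy by finding the multiplier that best places segments on whole numbers, and a flat profile fits two, four, six or eight copies equally well, so it settles on the lowest allowed. You could force a higher ploidy, but you would be supplying the answer yourself. Pools may amplify somewhat more evenly than single cells, though that varies too much with cell quality to give a dependable count.

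I would therefore read the result as the expected limit of read-count data: balanced polyploidy is indistinguishable from diploidy. The correctly called trisomic cells show that the pipeline detects an imbalance when there is one, and reanalysis will not rescue the diploid pools.

Your mixed tubes measure something that settings can affect. One trisomic cell among two, three or four should put chromosome 13 at about 2.5, 2.33 or 2.25 on a diploid scale, so inspect the unrounded values there. To establish ploidy in real samples, use DNA content measurements together with chromosome counts or FISH.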